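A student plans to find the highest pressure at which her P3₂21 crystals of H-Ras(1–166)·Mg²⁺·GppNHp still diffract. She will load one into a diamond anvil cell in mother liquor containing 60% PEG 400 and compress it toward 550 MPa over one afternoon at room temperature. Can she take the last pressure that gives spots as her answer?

She should hold the crystal overnight at about 200 MPa before climbing. To see why, write diffraction quality as Q(P, h), where P is pressure and h is history. One ramp samples only one history, so Q(P, ramp) = 0 does not imply Q(P, hold) = 0.

For these crystals the two differ, for unknown reasons. Continuous compression past 300 MPa abolishes diffraction, whereas the hold allows good diffraction at 500 MPa and beyond. Her afternoon would therefore underestimate the range. She should pause for the night and seek the limit the next day.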